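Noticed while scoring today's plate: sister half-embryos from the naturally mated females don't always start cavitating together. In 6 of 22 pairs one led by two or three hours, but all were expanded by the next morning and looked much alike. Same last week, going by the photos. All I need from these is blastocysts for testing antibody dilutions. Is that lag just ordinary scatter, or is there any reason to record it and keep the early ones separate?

That's ordinary scatter, and there's no reason to record it or keep the early ones separate. Sister blastomeres often divide a little out of step, and small differences in cell cycle timing, size or handling easily add up to two or three hours by cavitation. Early cavities also collapse and refill, which can exaggerate the gap. Since yours all expanded and look alike, pool them and carry on.

For the titration, a few other things will matter more:

- Fix them together once expanded, typically in 4% paraformaldehyde for 15 to 20 minutes at room temperature, and spread them randomly across the dilutions.
- Allow five or so per dilution, plus a no-primary control, and image them all at the same settings.
- Use a few extra for inner cell mass markers such as NANOG or SOX2. Half-embryos can have very few epiblast cells, so one blank embryo needn't mean that the antibody is too dilute.
- Keep about 0.1% PVP or BSA in the washes, because zona-free blastocysts stick readily to plastic and glass.

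If the real experiment will use whole blastocysts, include two or three at your chosen dilution to confirm that it carries over.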